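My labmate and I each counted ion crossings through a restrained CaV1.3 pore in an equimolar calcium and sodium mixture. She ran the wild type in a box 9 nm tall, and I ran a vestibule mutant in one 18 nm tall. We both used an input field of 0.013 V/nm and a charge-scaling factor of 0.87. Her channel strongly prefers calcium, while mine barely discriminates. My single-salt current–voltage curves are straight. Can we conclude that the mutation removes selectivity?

You cannot conclude that yet, because the same field gave you different voltages. The effective voltage is V = fELz, the product of the scaling factor, input field and box height. Hers is about 100 mV and yours about 200 mV. That difference alone can take a simulated CaV1 pore from a strong calcium preference to almost none.

Sodium is excluded because calcium occupies the filter. A stronger field may weaken that block or help sodium bypass it, although the mechanism is unsettled. Straight single-salt curves cannot reassure you, since they involve no competition between the ions.

Rerun the mutant at 0.0065 V/nm to match her voltage. Expect only a few calcium crossings per microsecond, and plan on tens of microseconds across replicates. Check the block by comparing sodium conductance and filter occupancy with and without calcium.

Give both ratios counting intervals, because a handful of sodium crossings can leave a tenfold range. Only a difference that survives at matched voltage supports a mutation effect. Report your original run separately, since the threshold can vary between models.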